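To turn stem cells into germ-cell precursors, rhinoceros researchers give the growth factor BMP4 in two stages. Omitting the second dose sounds like a negative control. In some cells it gives the best yield, possibly because the first dose suffices.

Enzymologists, meanwhile, measure human UDP-glucose dehydrogenase without inhibitor to learn its normal behaviour. But the bacteria that produce it leave an inhibitor mimic tightly attached, so it is partly restrained from the outset. For the enzyme, and perhaps for the cells, adding none doesn't mean having none.

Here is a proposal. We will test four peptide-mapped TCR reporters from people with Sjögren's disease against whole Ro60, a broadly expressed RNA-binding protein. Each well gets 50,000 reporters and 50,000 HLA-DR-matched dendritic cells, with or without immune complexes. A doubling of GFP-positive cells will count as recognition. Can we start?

Look at the blank: it has independent access to the input, which tends to raise the floor and disguise a real effect. Ro60 made inside the dendritic cell resembles the earlier growth factor or the attached mimic. We could lose exactly the receptor we're seeking.

Dendritic cells may present their own autoantigen, so a truly self-reactive TCR can fire unloaded and never double. We can't wash out a protein that cells continually make, but we can block its recognition. Before starting, add wells with HLA blocker or isotype, each at 10 µg/mL, for unloaded and loaded cells. Include same-donor monocytes, which may be quieter. Save any receptor with a high, blockable baseline, and look for its dependence on added Ro60 there.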